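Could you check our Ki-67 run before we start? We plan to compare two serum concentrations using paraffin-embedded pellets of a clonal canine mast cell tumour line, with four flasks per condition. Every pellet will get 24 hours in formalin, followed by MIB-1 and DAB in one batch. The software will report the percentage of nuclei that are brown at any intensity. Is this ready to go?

Most people would worry about uneven fixation, but your pellets all get the same time in formalin.

What caught my eye is that one label decides what gets counted. A label trusted in one setting can pick up unexpected cells in another, and these are then credited to the intended population. CD4, for instance, overcounts T cells in rat spleen, because most B cells of the region called the marginal zone also carry it.

That error needs a second population in the sample. Mast cell tumours taken from dogs supply one, since their eosinophils and neutrophils often stain weakly and can inflate an automated Ki-67 score. Your pellets come from a clonal line, so they contain neither granulocytes nor reactive stroma, and a pale brown nucleus belongs to a tumour cell just as a dark one does.

Run it as planned. Count all the brown nuclei, divide by total nuclei, and compare the conditions with each flask as one replicate.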